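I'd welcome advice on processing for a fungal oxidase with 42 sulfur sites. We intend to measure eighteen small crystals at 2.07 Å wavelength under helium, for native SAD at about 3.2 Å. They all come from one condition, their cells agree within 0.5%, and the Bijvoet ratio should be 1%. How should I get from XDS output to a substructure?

Most people would fear non-isomorphism, but cells that close give little reason to. Look instead at how small your signal is beside the corrections needed to pool it. Even slightly wrong corrections can swamp a slight difference, however often it is measured. With eighteen scales to reconcile, your sulfur signal could appear to be missing, and you would start throwing out useful crystals.

Which program merges the data can make or break the search, probably for that reason. On limited evidence, phenix.scale_and_merge can recover most sites where AIMLESS yields hardly any. Give it all eighteen unmerged sets, indexed alike and with Friedel mates separate, so that it can scale locally and weight for anomalous signal. Do this before any culling, since individual sets may well show zero correlation. An overall half-set anomalous correlation of 0.6 or better is encouraging, and those intensities should go to SHELXC and SHELXD. If it is nearer 0.3, add long, gentle sweeps until multiplicity is in the hundreds.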